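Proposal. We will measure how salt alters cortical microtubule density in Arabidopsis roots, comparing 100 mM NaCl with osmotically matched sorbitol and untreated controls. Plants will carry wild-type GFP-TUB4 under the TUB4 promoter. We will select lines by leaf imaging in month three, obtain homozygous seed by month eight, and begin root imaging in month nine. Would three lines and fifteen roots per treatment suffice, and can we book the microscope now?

Review. Most readers will ask about separating ionic from osmotic effects, which your sorbitol control already addresses.

My concern with the timetable is that the reporter goes untested in its destination tissue until the last stage. A fluorescent subunit may assemble well in one organ and poorly in another. When that difference belongs to the protein itself, every line shares it, and replication cannot recover the missing signal.

Your lines should pass the leaf screen, since wild-type GFP-TUB4 labels aerial microtubules. In roots it remains cytosolic. You would reach month nine with almost nothing to count even in untreated cells, and any loss caused by salt would be hidden. Neither fifteen roots nor fifty would help.

Please add a mutagenesis step before transformation, converting tubulin's Thr166 to alanine. T166A gives strong labelling of root microtubules, probably because it escapes phosphorylation, and no growth defects are reported with the native promoter. Replace the leaf screen with a root screen of about ten independent lines. In the best ones, confirm the filaments against an independent microtubule label and compare root growth with untransformed plants.

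Then run a pilot, counting filament crossings per unit length of a line drawn across each cell. Set your sample size from the variation between roots, and book the main sessions once three T166A lines show countable root arrays.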